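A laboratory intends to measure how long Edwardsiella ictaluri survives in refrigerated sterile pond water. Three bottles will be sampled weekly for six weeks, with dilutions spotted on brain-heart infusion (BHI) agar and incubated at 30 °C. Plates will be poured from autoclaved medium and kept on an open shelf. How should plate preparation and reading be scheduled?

The timetable assumes that a widely separated cell will make a colony if given long enough. But when a medium contains something that cells neutralize together, sparse ones may never appear, however long we wait. Apparent survival then depends partly on how crowded the sample is.

Autoclaving and light can generate peroxide in media, which is probably why E. ictaluri can grow as uncountable patches on plain BHI. As numbers in the bottles decline, even undiluted spots will become sparse. The laboratory could record the population as gone while live cells remain, and those sampling dates could not be repeated.

The schedule should therefore begin with agar containing bovine liver catalase, which restores discrete colonies. Add it, freshly dissolved and filter-sterilized, to 100 U/mL at 45–50 °C, and move the plates from the shelf to cold, dark storage. In the week before sampling, spot one dilution series with and without enzyme, since strains may differ. Read after overnight incubation and again at 48 hours, and fix a reading time at which counts are stable. Unless plain agar gives equally good counts, use catalase plates at every time point, and as the benchmark should a selective agar become necessary.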